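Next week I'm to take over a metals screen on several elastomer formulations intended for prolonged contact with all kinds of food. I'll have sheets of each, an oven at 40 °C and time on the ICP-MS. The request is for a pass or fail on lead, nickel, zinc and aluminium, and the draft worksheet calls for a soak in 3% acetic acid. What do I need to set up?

All kinds of food includes dairy and alcohol, so I need 50% ethanol as well. After ten days at 40 °C, an elastomer can show barely any lead in acid and over a hundred times as much in ethanol. Rubber can also fail for nickel in ethanol alone. The draft would let those through.

Could I just swap liquids? No, because acid usually draws out more zinc and aluminium, and from some formulations more lead and nickel.

That makes four tubes per formulation, two for each liquid, plus elastomer-free blanks of both taken through everything. I'll use polypropylene and submerge each piece at 2 mL per cm², edges included. An overnight soak is tempting, but lead that can't be quantified in ethanol on day one may be over the limit on day ten, so I'll book the oven for all ten days.

High blanks or conflicting duplicates will mean finding the source and starting again. Once those look right, I'll tabulate both liquids for every element and base each verdict on the larger number.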